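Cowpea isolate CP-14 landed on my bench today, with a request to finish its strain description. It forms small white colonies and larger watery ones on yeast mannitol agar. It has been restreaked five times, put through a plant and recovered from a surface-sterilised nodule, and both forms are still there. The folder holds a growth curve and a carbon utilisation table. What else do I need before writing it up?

I need evidence that this is one organism, and its history does not supply that. Streaking only purifies if colonies start from single cells, whereas a clump of two species can also make a tidy colony. The plant is no guarantee either, because a bacterium unable to nodulate can share a nodule with one that can. I will handle CP-14 as a suspected mixture.

First I will run BOX-PCR on at least three independent cultures. Markedly different profiles would strengthen my suspicion, though one wandering band would mean little.

The step that matters most is pulling the cells apart. I will suspend one colony in buffer containing sodium deoxycholate and vortex it at maximum speed for a full five minutes. I have no established concentration, so I will set up a dilute series and a tube without detergent, then choose a level both forms survive. Killing one would look just like success.

Next come dilution plates, kept for at least a week, since fast growers show in about two days but bradyrhizobia take five or more. I will pick several colonies of each form and check that each line keeps one appearance and one fingerprint.

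Each line then goes onto cowpea alone, beside uninoculated controls. A pure nodulator should come back as its own type only. I will keep any non-nodulators as possible companions. For identification I will use 16S rRNA plus housekeeping genes, comparing fingerprints too because partners can belong to one species. Any unexpected nodulator gets checked for nodC and nifH.

Stable, genetically distinct lines would mean describing co-isolated strains and redoing the growth curve and carbon table. Genetically matched forms that keep returning after thorough dispersal would point to dimorphism. Evidence for this treatment is limited, and I cannot say which outcome is likelier. For now the folder reads "two colony types, purity unresolved".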